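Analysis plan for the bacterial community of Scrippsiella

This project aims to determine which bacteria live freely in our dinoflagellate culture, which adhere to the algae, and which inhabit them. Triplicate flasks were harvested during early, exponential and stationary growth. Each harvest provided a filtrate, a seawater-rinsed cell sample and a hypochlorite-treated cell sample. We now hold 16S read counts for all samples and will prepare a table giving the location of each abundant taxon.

Association will be judged from rinsed cells against filtrate. Associated taxa depleted by hypochlorite will be listed, with both percentages, as closely associated and of unresolved location. Even a roughly tenfold fall can occur in an intracellular bacterium, perhaps through internal DNA damage or removal of an abundant extracellular form. Because surface bacteria also decline and these mechanisms remain uncertain, we will calculate no internal proportion. Locations will be assigned only after taxon-specific fluorescence in situ hybridization, with antisense controls and orthogonal confocal views of many cells.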